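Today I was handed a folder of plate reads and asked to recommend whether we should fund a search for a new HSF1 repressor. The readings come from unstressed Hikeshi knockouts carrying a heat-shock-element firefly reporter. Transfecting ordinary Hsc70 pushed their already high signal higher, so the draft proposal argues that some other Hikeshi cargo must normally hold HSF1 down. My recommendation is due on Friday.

I can't rule out Hsc70 when little of it probably reached HSF1. Lacking its carrier, it piles up outside the nucleus, beside luciferase, which it can chaperone. Longer enzyme survival could explain the extra light, although that is only a hypothesis until I test it on constitutive firefly luciferase. Before we spend anything, I'll request a repeat comparing ordinary Hsc70 with a version carrying a classical nuclear localization signal, with imaging and HSPA1A qPCR. If the nuclear version lowers both light and message, the proposal loses its argument for another cargo.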